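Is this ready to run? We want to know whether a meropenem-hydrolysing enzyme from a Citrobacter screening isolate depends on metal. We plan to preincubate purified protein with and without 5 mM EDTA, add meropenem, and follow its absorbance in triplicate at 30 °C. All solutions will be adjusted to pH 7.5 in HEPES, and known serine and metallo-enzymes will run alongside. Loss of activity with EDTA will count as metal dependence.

Best answer: People will ask whether EDTA shifts the pH, but your matched buffers cover that.

A subtler question arises whenever an inhibitor is used to classify an activity. If living cells supply the activity, harming them can look like blocking their enzyme. That may explain why Citrobacter sedlakii with only the serine enzyme SED-1 can destroy meropenem at heavy inoculum and then appear to have a metallo-β-lactamase in the EDTA carbapenem inactivation test. Such isolates need MICs, gene results, and serine-inhibitor tests or sequencing.

That route needs cells for EDTA to suppress, however, and your cuvettes contain a fixed amount of purified protein. Even your readout involves no growth. Go ahead as written, compare initial rates, and, provided the controls behave, read inhibition by EDTA as evidence of metal dependence.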